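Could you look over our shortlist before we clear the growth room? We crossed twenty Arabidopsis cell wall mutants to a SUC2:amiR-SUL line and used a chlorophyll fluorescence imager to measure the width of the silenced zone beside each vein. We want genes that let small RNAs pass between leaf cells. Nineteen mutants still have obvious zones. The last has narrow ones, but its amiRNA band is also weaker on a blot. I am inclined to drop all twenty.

Keep them for now. SUC2 halos partly reflect phloem delivery through primary plasmodesmata, which can mask defective secondary plasmodesmata however precisely you image them.

Cross the mutants to a line expressing the amiRNA from the epidermal ATML1 promoter. Bleaching then requires crossing secondary plasmodesmata into the mesophyll. Image whole blades for partial regreening against the reporter parent, ideally confirming that SULPHUR stays silenced in isolated epidermis.

Include the mutant with the weak band, since movement mutants can also have less amiRNA. A mesophyll/epidermis amiRNA ratio below the parent's suggests impaired movement.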